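A clear ring in a bacterial lawn shows that an antibiotic has spread from a well cut in the agar. With a greasy antibacterial peptide, a small dose can produce a broad ring while a much larger dose produces none. Nobody knows why, and limited solubility alone would only make the ring stop growing.

Soap-like compounds can be assayed by their ability to push a fluorescent probe off bacterial surface lipids. The glow first rises with dose and then declines, probably because clusters of compound and lipid trap and dim the probe. The strongest samples consequently understate binding.

The mechanisms may differ, but in both cases a material inclined to associate reveals at low concentration what it conceals at high concentration.

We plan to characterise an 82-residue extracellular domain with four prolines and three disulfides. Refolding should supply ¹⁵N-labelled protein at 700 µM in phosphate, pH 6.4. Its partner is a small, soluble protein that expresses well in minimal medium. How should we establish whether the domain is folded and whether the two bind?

The concentrated stock corresponds to the overloaded well, and dispersed HSQC peaks to the ring or the glow. In NMR the route to signal loss is known. Lines from rigid residues widen roughly in proportion to particle mass, so an aggregate shows mainly its flexible parts. Examining only the stock could lead us to discard properly folded protein. Unlike the agar test, however, this one may need an additive as well as dilution.

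If peaks bunch between 7.8 and 8.5 ppm, consider folded aggregates before diagnosing disorder. Count the backbone peaks against the expected 77. Dilute to about 20 µM, acquire much longer, and inspect low contours. Add CHAPS in stages to about 10 mM, holding pH and temperature steady, and keep the preparation if many dispersed peaks emerge. Because CHAPS may interfere with binding, label the partner and add a slight excess of unlabelled domain without detergent. Look for weakened as well as shifted peaks, and include a nonbinding domain as a control.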